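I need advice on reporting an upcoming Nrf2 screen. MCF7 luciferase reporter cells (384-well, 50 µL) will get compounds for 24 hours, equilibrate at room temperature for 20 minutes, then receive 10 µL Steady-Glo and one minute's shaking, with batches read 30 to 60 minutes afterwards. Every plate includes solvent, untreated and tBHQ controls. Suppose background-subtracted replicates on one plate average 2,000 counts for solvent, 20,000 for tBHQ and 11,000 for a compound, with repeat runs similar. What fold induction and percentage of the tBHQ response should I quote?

The calculation depends on counts tracking luciferase equally in compound and control wells, so each step needs checking for unequal effects. The solvent can shift basal expression, which makes solvent wells the proper baseline, with untreated wells showing any such shift. Any phenol red in the medium absorbs some light, and the plate walls affect how much is collected, but these factors cancel in ratios. The 20-minute equilibration changes enzyme rate across the plate and is too short to undo a day's reporter accumulation.

Steady-Glo supplies detergent as well as substrate, and 10 µL into 50 µL is below the usual equal volume. This could reduce light output or slow lysis. However, shaking followed by at least 30 minutes of standing gives lysis time to proceed, and all wells receive the same proportion. The repeatable tenfold tBHQ response suggests that the format works adequately.

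The glow also fades during the wait. With a nominal half-life of roughly five hours, the loss between 30 and 60 minutes is about 7%. Even if diluted reagent behaves somewhat differently, each plate has its own controls read within minutes of the samples, so shared decay cancels and the remaining error is probably a few percent at most.

Finally, the compound itself could stabilise or inhibit luciferase, or reduce cell number. Nothing here points to a substantial effect of that kind, and describing the result as reporter induction keeps the claim to what was measured.

The figures to quote are 5.5-fold induction over solvent (11,000/2,000) and 50% of the tBHQ response, calculated as 100 × (11,000 − 2,000)/(20,000 − 2,000). The report should state that solvent defines 0% and same-plate tBHQ, itself tenfold, defines 100%, and give both test concentrations. The simple ratio of 55% would wrongly credit basal signal to the compound.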